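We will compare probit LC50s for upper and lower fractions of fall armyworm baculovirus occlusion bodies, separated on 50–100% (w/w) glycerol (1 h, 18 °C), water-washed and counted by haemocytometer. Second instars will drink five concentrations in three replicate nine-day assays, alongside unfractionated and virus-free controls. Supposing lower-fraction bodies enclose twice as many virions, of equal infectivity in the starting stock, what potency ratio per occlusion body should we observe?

Let's start with what the larva swallows. If virions act independently, mortality depends on the number of occlusion bodies drunk, multiplied by virions per body and infectivity per virion. Doubling the virions per body halves the bodies needed, shifting the probit line by 0.30 log units without changing its slope.

Now imagine we get the wrong ratio although the unfractionated stock kills normally and the virus-free larvae survive. Neither control went through the gradient, so we work back to the glycerol. Lower bodies sit in a stronger solution, and both fractions undergo an osmotic swing when washed. To erase a twofold advantage, the lower fraction would have to retain only half as much of its infectivity as the upper. That seems unlikely. The virions are embedded in crystalline polyhedrin, glycerol generally stabilises proteins, and an hour at 18 °C is mild without alkali to dissolve the matrix. Any immature upper bodies with exposed virions might be more vulnerable, which would widen the ratio, but we have no particular reason to expect a large loss.

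The other step those controls cannot check is counting the fractions. Small upper bodies could be missed, or debris counted as bodies. Counting after washing removes differences in recovery, however, and a relative error of roughly 10–20% would only move the ratio to about 1.6–2.4. Hiding the difference would take a twofold bias, which is unlikely with clean, dispersed suspensions under phase contrast.

We should therefore expect the lower fraction to be about twice as potent per occlusion body, with an LC50 about half that of the upper fraction. The unfractionated stock should fall between them, according to its composition. If both fractions instead proved weaker than the stock, we would then test handling damage with glycerol-exposed, washed, unseparated bodies.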